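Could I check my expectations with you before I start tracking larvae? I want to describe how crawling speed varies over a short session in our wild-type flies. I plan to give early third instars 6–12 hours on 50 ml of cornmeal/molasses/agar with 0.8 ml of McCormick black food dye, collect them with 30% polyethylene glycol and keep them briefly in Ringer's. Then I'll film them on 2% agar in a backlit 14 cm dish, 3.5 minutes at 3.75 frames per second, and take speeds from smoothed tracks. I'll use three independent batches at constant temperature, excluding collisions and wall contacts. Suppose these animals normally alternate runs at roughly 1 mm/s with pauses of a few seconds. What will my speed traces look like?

Starting with the sampling, 3.75 frames per second gives you about 790 frames per recording. A running larva advances roughly 0.27 mm per frame, and a three-second pause spans about 11 frames, so runs and pauses will be easy to separate provided you smooth over only a few frames.

I did wonder whether eating the dye could alter crawling. It would have to make the larvae ill or put them off their food enough to affect them during filming. But you're adding about 1.6% of an already dilute food colouring to a complete diet for half a day at most, and the colour largely stays in the gut. That gives little reason to expect a change comparable to the difference between running and stopping, so I'd keep the feeding as planned.

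Within a run, each peristaltic wave produces a small surge, roughly once a second, which smoothing will mostly flatten. It will also round off starts and stops. During pauses, head sweeps and tracking jitter will keep the measured speed slightly above zero. Because larvae pause at different moments, averaging across animals will give a fairly level line somewhat below running speed, at roughly 0.8 mm/s if they pause a fifth of the time.

Your individual traces should therefore show uneven plateaus near 1 mm/s, broken at irregular intervals by rounded dips towards zero that last a few seconds each.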